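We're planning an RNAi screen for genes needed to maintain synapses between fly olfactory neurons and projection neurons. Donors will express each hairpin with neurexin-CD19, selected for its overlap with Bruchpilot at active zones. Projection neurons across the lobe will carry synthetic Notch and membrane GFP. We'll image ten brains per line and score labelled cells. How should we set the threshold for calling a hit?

**Best answer:** Your threshold inherits an assumption, that a reagent which looks right acts right. Inspection tends to be generous, since it leaves the most demanding requirement untried. Arabidopsis chromosomes can seem repaired in the first meiotic division, probably held together by their sisters, and then fall apart in the second.

Your reassuring image is the Bruchpilot overlap, and the untried requirement is signalling only at synapses. If ligand elsewhere activates receptors, you'll overcount partners, and a knockdown that removes synapses but preserves contact could be missed.

Neurexin fusions can indeed label non-partners despite good enrichment, probably by that route. Not every lab agrees, so check before screening. Express neurexin, synaptobrevin and syndecan fusions separately in one olfactory class, the latter two being likelier to pass. Count labelled uniglomerular neurons with dendrites in other glomeruli, and discard ligands exceeding driverless background. Confirm that the survivor labels roughly the expected number of true partners, then set your threshold from its spread with control hairpins.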